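Are equal doses always equivalent? Two virus stocks adjusted to the same infectious count can grow unequally in airway cultures, yet match when both are diluted. One probably carries interfering particles that the count misses. Standardising one quantity leaves other legacies of preparation uncontrolled, and these can be misread as biology.

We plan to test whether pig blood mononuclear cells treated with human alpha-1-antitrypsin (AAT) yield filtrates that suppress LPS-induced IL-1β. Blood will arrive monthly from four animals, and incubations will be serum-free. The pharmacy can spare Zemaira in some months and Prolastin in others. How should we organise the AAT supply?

A source that varies over time brings its unmeasured properties with it. Milligrams of AAT, like infectious units, could conceal unequal preparations, making the pigs seem erratic and diluting the average effect. Here the useful check is chemical, rather than a dose series.

With human cells, suppression probably rests on free Cys232 thiol. Zemaira, whose manufacture includes reduction, is rich in it, while Prolastin is thiol-poor and essentially inactive. ATP-triggered assays give the reverse order, and the order in pigs needs testing.

1. Measure thiols fluorimetrically in each lot after buffer exchange.
2. Divide by protein molarity, taking 4 mg/ml as 77 µM.
3. Pilot thiol-rich and thiol-poor lots within each animal, at 4 mg/ml for 30 minutes.
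4. If a lot is active, reserve enough for the whole study, and take the expected effect from that lot alone.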